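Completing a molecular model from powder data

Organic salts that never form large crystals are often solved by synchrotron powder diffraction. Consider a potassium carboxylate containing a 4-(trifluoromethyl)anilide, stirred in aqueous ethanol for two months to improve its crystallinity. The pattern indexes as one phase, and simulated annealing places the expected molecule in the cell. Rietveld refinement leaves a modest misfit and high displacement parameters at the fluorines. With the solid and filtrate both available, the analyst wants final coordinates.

A powder solution largely returns the molecule supplied to it, so composition needs independent support. Prolonged exposure to wet solvent can turn an aryl CF₃ into a carboxylic acid, and basic salts with a para NH deserve particular attention. Adding a second fluorine orientation may improve the fit even when no fluorine remains.

Begin with accurate masses in negative electrospray mode. Compare the filtrate and washed solid with unslurried material, looking for an ion 23.998 Da below the parent. The solid needs its own spectrum because it may differ from the solution.

Then omit the terminal atoms and calculate a difference map. Carboxyl produces two lobes around a planar carbon, roughly 123° apart, whereas CF₃ produces three lobes or a torus. Powder maps may blur this distinction, which gives the masses extra weight. The bond to the ring is uninformative, being about 1.49 Å either way.

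Where carboxyl is established, rebuild the model and reassess protonation and charge. Reserve rotational disorder for confirmed CF₃. The conversion is thinly documented, so test for it without presuming it.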